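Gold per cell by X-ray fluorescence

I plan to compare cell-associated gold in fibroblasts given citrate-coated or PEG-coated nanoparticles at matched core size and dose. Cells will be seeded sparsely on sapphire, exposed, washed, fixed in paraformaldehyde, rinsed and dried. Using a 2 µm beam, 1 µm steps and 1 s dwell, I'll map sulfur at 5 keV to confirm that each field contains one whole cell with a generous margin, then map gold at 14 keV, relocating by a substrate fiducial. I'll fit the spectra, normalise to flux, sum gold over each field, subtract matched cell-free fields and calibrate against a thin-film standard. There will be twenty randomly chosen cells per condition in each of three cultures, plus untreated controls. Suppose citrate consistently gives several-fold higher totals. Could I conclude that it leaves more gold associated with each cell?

At 14 keV the beam excites gold L fluorescence from every gold atom in its path, whether inside a cell, on its membrane or on the sapphire. The most plausible false result would therefore come from citrate particles sticking to the substrate more readily than PEG particles. If that were the whole explanation, however, matched cell-free fields would be about as bright as fields containing cells, and subtraction would leave almost nothing. Sparse seeding makes such fields available, and the maps would show whether the excess follows the cell outline.

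Other emissions could imitate gold. Cellular zinc has a K-beta line near 9.57 keV, close to gold L-alpha at 9.71 keV, but fitting constrains it through the stronger zinc K-alpha line, and untreated cells expose any remainder. Sapphire can send diffraction peaks into the detector, although these should also appear in cell-free fields and would not reproduce the full gold line pattern. Gold M emission lies near sulfur and could distort the 5 keV map, but sulfur serves only to locate the cell and never divides the gold total.

Signal could also be lost unequally. Citrate particles may aggregate more, but gold L photons pass through a dried fibroblast with little attenuation, and absorption within unusually dense clumps would tend to shrink the citrate advantage. Steps smaller than the beam leave no gaps for clusters to hide in, and the overlap affects both conditions equally. Drying may redistribute particles, but summing the whole field makes that unimportant, while the fiducial and generous margin protect against clipping the cell. A PEG signal near background would make the exact ratio uncertain without reversing its direction.

None of these risks seems likely to create a consistent several-fold difference, so the work should go ahead as planned. The result would support, with high confidence, the conclusion that citrate coating leaves more gold associated with each cell on average, counting surface-bound and internalised particles together, under these exposure and washing conditions.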